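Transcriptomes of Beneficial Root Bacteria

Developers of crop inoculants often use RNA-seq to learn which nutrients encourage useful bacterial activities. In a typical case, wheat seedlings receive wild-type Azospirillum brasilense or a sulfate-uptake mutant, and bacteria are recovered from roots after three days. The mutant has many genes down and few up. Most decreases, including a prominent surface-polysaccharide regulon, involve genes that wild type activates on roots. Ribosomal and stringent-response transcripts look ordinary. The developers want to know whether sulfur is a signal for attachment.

The telling detail is that the missing transcripts are largely those that wild type turns on after arrival. A bacterium that had become quiescent would miss them all, and the most strongly induced regulon would appear selectively repressed. Ordinary housekeeping profiles offer no reassurance, since sequencing describes the composition of the RNA pool and does not measure its production.

Challenge the bacteria with something unrelated to sulfur, such as an anhydrotetracycline-inducible fluorescent reporter that works in both strains in culture. Treat separate seedlings soon after inoculation and on day three, using the shortest pulse that distinguishes wild type from vehicle. The early treatment confirms that induction is possible on roots. Identify all bacteria by an independent label, and divide the number above the vehicle threshold by the total for each plant. Obtain viable counts as well.

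An early response that vanishes in living mutants, while persisting in wild type, indicates quiescence. A sustained response supports examining regulation or local conditions. The precedent is limited to one species in cultured macrophages, so run the test before claiming either explanation on roots.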